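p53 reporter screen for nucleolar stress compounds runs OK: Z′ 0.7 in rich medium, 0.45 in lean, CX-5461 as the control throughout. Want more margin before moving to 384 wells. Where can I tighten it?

Start with the signal window in lean medium, where the p53 response is probably blunted. Your existing control means and SDs will show whether the positive has fallen, the baseline has risen or the scatter has grown.

For a weak positive, titrate CX-5461 from about 30 nM to 10 µM in lean medium, reading at 8, 16 and 24 hours, and choose a plateau dose before cells are lost. If lean means low glutamine, you may need the top of that range, because 1 µM can fail even to lower pre-rRNA. Confirm the dose in your line by 47S qPCR. Run 10 µM nutlin-3 alongside. If that is weak too, or the vehicle baseline is high, shorten the time in lean medium or ease the restriction. If only CX-5461 is weak, titrate BMH-21 from 1 µM or actinomycin D from 5 nM, as low glutamine can blunt these too. Either may suit the screen better, since CX-5461 dissolves poorly and also activates p53 through DNA damage.

For scatter, normalise to cell number or a constitutive reporter, use one lot of dialysed serum and keep medium exchanges consistent, because leftover rich medium feeds wells unevenly. Resting freshly seeded plates at room temperature for 30 minutes reduces edge effects.

I'd aim for at least 0.6 before moving, then run 384-well control plates on three days, starting around 1,500 cells in 50 µl. If lean stays near 0.45, it is still screenable in duplicate with hits called separately for each medium.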